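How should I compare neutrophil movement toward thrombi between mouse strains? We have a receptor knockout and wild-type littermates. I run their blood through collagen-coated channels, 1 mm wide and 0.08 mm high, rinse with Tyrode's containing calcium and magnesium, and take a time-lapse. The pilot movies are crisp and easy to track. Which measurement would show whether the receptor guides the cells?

Measure upstream bias, but first make new movies without the rinse. In human blood, removing the blood or halting flow slows normal neutrophils and erases their upstream preference, and divalent cations do not prevent this. The guiding signal probably lasts only while thrombi recruit platelets. Your wild type could therefore look just as lost as a defective knockout.

Add 1 µM DiOC6 and 2 µg/mL Hoechst straight to fresh hirudinated blood. Perfuse over fibrillar collagen at 100 s⁻¹. Flow equals shear × width × height²/6, so you need 6.4 µL/min, or 192 µL plus dead volume for half an hour. Film the last twenty minutes with blood still running.

Exclude rolling cells, then measure step angles relative to flow. Also compare distances to thrombus edges, outlined repeatedly as they grow, with randomly placed tracks matched in number, length and speed.

Mice may behave differently, and even the human washout evidence is limited. Confirm that wild-type cells head upstream and stay near thrombi before interpreting the knockout, and keep one rinsed channel to see what rinsing does.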